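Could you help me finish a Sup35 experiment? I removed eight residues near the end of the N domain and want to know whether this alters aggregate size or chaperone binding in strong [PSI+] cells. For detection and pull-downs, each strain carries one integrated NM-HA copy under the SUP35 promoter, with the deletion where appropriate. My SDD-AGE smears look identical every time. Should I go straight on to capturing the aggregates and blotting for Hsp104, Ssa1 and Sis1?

Tagged NM joins the aggregates it reports on and can change their size. It can erase a mutant's shift even at single copy, under the native promoter and with the same deletion, so repeating your blot could simply repeat a false negative. Hold the pull-downs and work in this order.

1. Run wild type and mutant without any tracer on SDD-AGE, at matched protein levels, and probe with Sup35 antibody. This is the deciding comparison, and your claims about the deletion should rest on it.

2. For capture, replace NM-HA with full-length Sup35 carrying the matching allele and a small epitope between the M and C domains.

3. Run the tagged and tracer-free pairs together. Accept the tag only if it preserves the direction and approximate size of any difference. Until you have new strains, report only that no difference was detectable in the presence of NM-HA.

4. Heat lysate aliquots in SDS at 53°C and 100°C, then run them on an SDS-polyacrylamide gel. The soluble fraction, s, is the Sup35 signal entering the gel at 53°C divided by that at 100°C. Using the validated tag, calculate each chaperone's binding as co-captured chaperone / [captured Sup35 × (1 − s)].

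5. If the shift is small or absent, test the tracer-free strains independently. Deplete seeds with 3 mM guanidine hydrochloride for about 12 hours, stopping before cells are cured. Wash it out and count seeds during recovery, since steady-state counts can miss a defect. Provided conversion is unchanged, slower recovery, larger aggregates and more soluble protein indicate impaired fragmentation. A weakened Hsp104 allele can magnify the defect.

Your deletion may truly do nothing. Masking is established for only one deletion, in strong [PSI+] and one background, and the idea that NM compensates by recruiting chaperones is unproven. Step 1 will tell you whether it applies to yours.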